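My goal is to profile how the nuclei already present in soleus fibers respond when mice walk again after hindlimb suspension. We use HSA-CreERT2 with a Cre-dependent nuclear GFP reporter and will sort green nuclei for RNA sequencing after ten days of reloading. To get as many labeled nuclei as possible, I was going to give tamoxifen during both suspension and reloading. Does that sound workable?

Label first, using five daily doses that finish two weeks before suspension, and then stop for good. Reloading can rouse satellite cells, which engage the HSA promoter as they differentiate. Later doses could turn their nuclei green, even ahead of fusion, mixing newcomers into your resident profile.

Expect some GFP-negative myonuclei, and count them against undisturbed controls to estimate what fusion added.

This risk is inferred from overload, and not every lab sees it. Look for GFP in unfused myogenin-positive cells around reloading day 5, and lengthen the wait if labeling exceeds that in vehicle controls.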